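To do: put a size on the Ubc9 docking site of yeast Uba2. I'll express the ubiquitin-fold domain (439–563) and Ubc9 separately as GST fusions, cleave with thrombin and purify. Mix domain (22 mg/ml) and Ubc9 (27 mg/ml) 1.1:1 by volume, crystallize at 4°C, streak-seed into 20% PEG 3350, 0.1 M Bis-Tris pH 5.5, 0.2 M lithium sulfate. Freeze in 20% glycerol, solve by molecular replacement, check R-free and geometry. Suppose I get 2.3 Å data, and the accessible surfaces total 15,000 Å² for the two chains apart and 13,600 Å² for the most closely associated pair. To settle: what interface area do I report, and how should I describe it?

The calculation measures how much surface a water-sized probe can no longer reach when two sets of coordinates are put together. Here that is 15,000 minus 13,600, or 1,400 Å², summed over both partners. It responds only to proximity in the model and says nothing directly about affinity.

A lattice contact would give the same kind of signal. If the proteins had no docking site but crystallized together, there would still be a closest pair. Most packing contacts bury only a few hundred square ångströms per side, although the largest can reach 700, so area alone is not proof. For this to be the wrong interface, however, the real one would have to be absent or smaller than a packing contact. That is unlikely, because the ubiquitin-fold domain is the established E2-binding module of E1 enzymes, and both partners are mixed at roughly 0.7 to 0.8 mM, enough to populate even a fairly weak complex. The moderate salt and pH 5.5 would have to weaken binding greatly to offset that. The model offers a direct check, since the contact should involve the N-terminal helix region of Ubc9, as in related E1–E2 pairs.

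Unmodelled side chains could hide some area, and residues left by thrombin cleavage could add some. At 2.3 Å, with an ordered interface, such effects are likely to be roughly tens of square ångströms to a hundred, too little to alter the description. Both totals should use the same coordinates, without waters, sulfate or glycerol.

Report that the Uba2 ubiquitin-fold domain and Ubc9 bury about 1,400 Å² of solvent-accessible surface in total, corresponding to an interface area of about 700 Å² per partner. State that convention, the program and the probe radius. Describe it as a modest, crystallographically observed docking interface, typical in size of a transient complex, and applying to the isolated domain, since full-length E1 can make further contacts.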